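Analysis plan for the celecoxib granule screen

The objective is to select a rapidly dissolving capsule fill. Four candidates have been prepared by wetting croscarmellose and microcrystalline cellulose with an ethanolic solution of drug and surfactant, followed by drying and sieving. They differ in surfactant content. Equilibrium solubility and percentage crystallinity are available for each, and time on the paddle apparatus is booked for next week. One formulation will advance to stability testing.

These data come from granules whose cellulose was dried with dissolved drug, which can retard or accelerate release. Because favourable solubility and crystallinity cannot guarantee speed, the primary endpoint will be percentage dissolved at ten minutes. We will add a preparation loaded onto croscarmellose alone, with cellulose blended in after drying, as the provisional lead. Evidence across laboratories is mixed, so it will be tested in triplicate against a dry blend and its co-dried counterpart, matched for composition and sieve fraction. Surfactant will be optimised only within the fastest route.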